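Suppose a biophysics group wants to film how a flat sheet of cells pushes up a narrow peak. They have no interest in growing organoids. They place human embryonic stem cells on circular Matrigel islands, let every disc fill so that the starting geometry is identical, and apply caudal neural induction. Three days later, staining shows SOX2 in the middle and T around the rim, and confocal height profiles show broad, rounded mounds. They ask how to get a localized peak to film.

The change that matters most is to induce earlier, while the cells still have uncovered matrix beside them. By standardizing on full discs, this group chose the starting condition that mostly gives domes.

Why did the staining give no warning? Confinement usually produces a SOX2 center and a T edge even in an overcrowded colony, so fate can be correct while shape is wrong. A protrusion appears to need suitable forces too, with edge cells moving outward as tension builds in the center. Crowding may upset that balance, although this explanation is unproven.

Here is what they should do. Seed aggregates on 350-µm islands, bearing in mind that single cells would need their own calibration. Feed the next morning and inspect that afternoon. Coverage is the area occupied by cells divided by the area of the island. When most islands are at least about half covered but still show bare matrix, begin induction. If they are already full, seed again with fewer cells.

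Apply 10 µM SB431542 and 3 µM CHIR99021 for three days, with fresh medium daily. Expect the center and edge to separate on day two, and film through day three, when the tissue rises. Then classify the colonies in confocal side views. A protrusion stands above a flat base, whereas a dome curves across the whole colony. Record the markers as a separate result. If wide doughnuts appear, check the diameter, since these form on 500–700 µm islands and central protrusions form on 200–350 µm islands.

The best coverage is not precisely known, and the evidence is largely qualitative and mainly from one cell line. The group should therefore try about 50%, 70% and 90% coverage beside a confluent control. Whichever gives the best protrusion frequency and height on day three becomes their standard starting condition.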